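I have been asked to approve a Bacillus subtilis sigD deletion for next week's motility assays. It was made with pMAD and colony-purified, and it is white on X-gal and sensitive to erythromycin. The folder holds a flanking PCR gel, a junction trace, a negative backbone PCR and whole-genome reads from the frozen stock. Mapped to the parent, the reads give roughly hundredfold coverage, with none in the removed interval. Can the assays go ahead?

Most people would first compare the junction with the design and confirm that the vector is gone, and I will do the same. The flanking primers should lie outside the homology arms, the trace should show the planned join, and the backbone PCR should have a working positive control.

When would that leave me short? During pMAD deletion in B. subtilis, some clones pick up a copy of the target at another locus, even from a parent with only one. Junction and vector tests cannot see such a copy. With only those results, I would run a PCR with both primers inside the deleted sequence before calling this a knockout.

Here, though, I have deep sequencing of the very stock we will use. Reads from a sigD copy anywhere in the genome would map to sigD in the parental reference, and that interval is empty. The gene's absence is already established, so another PCR would add nothing.

Once I have read through the routine records, I will approve the strain and we can pour the motility plates.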